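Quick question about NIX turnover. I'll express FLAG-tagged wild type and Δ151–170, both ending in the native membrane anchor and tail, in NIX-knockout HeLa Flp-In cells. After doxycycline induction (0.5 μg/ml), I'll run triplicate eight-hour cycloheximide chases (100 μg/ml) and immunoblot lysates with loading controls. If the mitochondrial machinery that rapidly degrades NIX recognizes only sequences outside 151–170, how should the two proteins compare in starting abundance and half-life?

My first thought is that they should look alike, since the deletion leaves everything the degradation machinery recognizes. Could the mutant miss the mitochondria and seem stable for that reason? NIX is tail-anchored, so targeting depends on its C-terminal transmembrane segment, roughly residues 188–208, and the flanking residues. Your deletion ends well upstream and keeps the anchor and tail, so I see little reason for mislocalization. Expression from the same Flp-In locus with the same doxycycline dose should also match their synthesis rates. I would expect similar starting abundance and similarly short half-lives, with both bands fading together over the eight hours and Δ151–170 running slightly lower.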